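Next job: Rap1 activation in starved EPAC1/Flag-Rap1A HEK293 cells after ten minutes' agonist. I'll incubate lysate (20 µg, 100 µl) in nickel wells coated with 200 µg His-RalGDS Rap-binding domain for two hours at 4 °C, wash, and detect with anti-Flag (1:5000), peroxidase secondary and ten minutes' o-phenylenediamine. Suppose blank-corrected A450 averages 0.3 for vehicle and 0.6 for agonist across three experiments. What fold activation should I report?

Your colour measures peroxidase retained through the Flag tag, so it reports tagged Rap1A left in the well after washing. RalGDS strongly prefers the GTP-bound form, and endogenous Rap1 is invisible to the antibody. Reading unstopped o-phenylenediamine at 450 nm is appropriate.

Saturation could hide part of the increase. A nickel well holds roughly 10 pmol of protein, so your 200 µg coating should fill it, with most washing away. If Flag-Rap1A were roughly 0.1% of lysate protein, 20 µg would contain about 1 pmol, only part of it active. Capture sites should therefore be in excess, with a similar fraction bound from both samples. Expression would need to be around tenfold higher, with much of it active, to compress the ratio seriously. Absorbances of 0.3 and 0.6 after ten minutes also give no reason to suspect substrate exhaustion or a reader limit.

Nonspecifically retained Rap1-GDP or antibody could add signal that a buffer blank misses. If there were no active Rap1 at all, you would see only that floor, equally in both samples, so it cannot create the agonist response. It could understate it: a floor of 0.05 would make the true ratio 2.2, while 0.15 would make it 3. Background would thus need to be a large share of the vehicle signal to matter. With a small lysate load, washing and tag-specific detection, much of that signal is more likely to be real basal Rap1-GTP, which is expected in cells overexpressing EPAC1. A GDP-loaded lysate would measure the floor if you later need a more exact figure.

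Report about twofold activation over vehicle (0.6/0.3), described as the increase in captured Flag-Rap1A-GTP signal after ten minutes of agonist. Calculate the ratio within each experiment and give the mean and spread.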